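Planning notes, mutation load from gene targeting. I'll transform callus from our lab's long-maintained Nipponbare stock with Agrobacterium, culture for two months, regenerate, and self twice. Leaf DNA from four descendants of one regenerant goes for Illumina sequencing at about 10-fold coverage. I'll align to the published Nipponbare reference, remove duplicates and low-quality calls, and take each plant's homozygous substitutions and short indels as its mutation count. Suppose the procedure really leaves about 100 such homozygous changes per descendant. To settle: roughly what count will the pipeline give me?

Your pipeline counts differences from the published reference, which includes everything that distinguished your stock before transformation. A separately maintained Nipponbare line carries its own accumulated mutations and fixed ancestral variants, and selfing has made nearly all of them homozygous. Errors in the reference and reproducible misalignments also look homozygous, and many pass quality filters. Just one such difference per 4 Mb would double your count, and the real background is probably well above that.

Tenfold coverage works in the other direction, losing some true sites while occasionally making heterozygotes look homozygous. That could shift your 100 by tens, but it cannot offset the background.

Expect a count far above 100, roughly in the thousands per plant, with the exact figure depending on your stock and filters. Most calls will be shared by all four plants. Sequence untransformed plants from the same seed lot, ideally including the callus donor's parent, at greater depth. Then count only sites where those controls are confidently reference, which should bring you near 100. Do not simply discard variants shared by the four descendants, because they come from one regenerant and can share real induced mutations too.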